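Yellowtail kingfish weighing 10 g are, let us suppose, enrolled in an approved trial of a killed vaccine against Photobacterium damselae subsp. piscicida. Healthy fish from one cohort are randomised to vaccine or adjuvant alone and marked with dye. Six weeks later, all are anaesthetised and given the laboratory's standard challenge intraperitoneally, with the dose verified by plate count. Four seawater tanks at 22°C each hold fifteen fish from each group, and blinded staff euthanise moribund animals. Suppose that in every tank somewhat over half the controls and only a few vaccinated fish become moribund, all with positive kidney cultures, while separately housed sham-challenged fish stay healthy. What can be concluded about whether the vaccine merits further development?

Sixty fish per group, with somewhat over half the controls and only a few vaccinates becoming moribund, amounts to a large difference. Tank conditions could produce a gap like that if the groups were housed apart, but here they share water, temperature and stocking density, and the difference appears in all four tanks. With randomisation from one cohort and blinded decisions about euthanasia, chance, allocation and scoring bias are poor explanations.

Nonspecific immune stimulation is another candidate, since adjuvants can activate fish phagocytes for weeks. The controls received adjuvant too, however, and both groups waited six weeks, so the advantage is attributable to adding the killed bacteria. Its precise immune mechanism does not need settling to justify more work.

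Could the illness reflect anaesthesia, injection injury or poor water? The sham-challenged fish stayed healthy, and although they were housed separately, vaccinates in the challenge tanks had the same handling and water as the controls. The verified dose and positive kidney cultures further tie the illness to infection. Shedding by sick fish might add exposure, but both groups would encounter it, so it would not create the advantage.

Intraperitoneal challenge bypasses the skin, gills and gut, which means it measures protection once bacteria are inside the body. For a septicaemic disease, that is a relevant test of an early candidate. The challenge was also severe enough to reveal a benefit without overwhelming both groups. Duration of protection, carriage in survivors and performance under farm exposure are questions for the development that follows, and they do not undermine this comparison.

The vaccine merits further development. On these results, I would be highly confident that it substantially reduces severe disease in juvenile yellowtail kingfish given this challenge six weeks after vaccination, and the work should proceed.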